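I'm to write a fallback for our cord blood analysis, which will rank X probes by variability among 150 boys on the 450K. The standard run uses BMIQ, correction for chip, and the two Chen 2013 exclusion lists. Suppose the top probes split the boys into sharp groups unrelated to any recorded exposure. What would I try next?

I'd be tempted to rule out genotype because a filter had been run. But running a lookup only helps where the table has entries. Any region it skips keeps its artifacts, while I go hunting for other explanations.

Here the table is Chen's polymorphic list, which has nothing on X or Y, although the cross-reactive one covers both. Its variant reference is probably responsible. Boys have one X, so a variant under a probe could give exactly two groups, which I might mistake for epigenetic states.

Before changing normalisation, then, I'll count each list's entries per chromosome, since total removals say nothing about X. I'll refilter with a newer annotation covering X, at minor allele frequency above 1%, which should flag around 150–180 X probes. Then I'll rerank, and see which split probes remain.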